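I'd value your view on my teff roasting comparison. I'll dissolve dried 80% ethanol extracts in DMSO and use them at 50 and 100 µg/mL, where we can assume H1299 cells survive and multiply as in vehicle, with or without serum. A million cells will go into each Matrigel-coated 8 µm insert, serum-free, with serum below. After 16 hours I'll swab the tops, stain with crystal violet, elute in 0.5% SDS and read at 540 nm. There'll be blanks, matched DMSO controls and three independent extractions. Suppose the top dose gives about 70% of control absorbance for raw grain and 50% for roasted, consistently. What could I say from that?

The first thing I notice is that eluted crystal violet reports how many cells are on the underside of the membrane, so an extract that killed cells or slowed division would look anti-invasive. Could that produce your numbers? You'd need to lose roughly 30% to 50% of the cells relative to vehicle in just 16 hours. But we're taking survival and multiplication as unchanged at these doses, both with and without serum, which covers the conditions on each side of the membrane. So that explanation drops out, and the matched DMSO controls take care of the solvent.

That leaves me reading the blank-corrected absorbance as fewer cells getting through. At 100 µg/mL, raw teff extract reduces invasion by about 30% and roasted extract by about 50%. The gap is 20 percentage points, or about 29% fewer invading cells with roasted than with raw. Since it recurs across three independent extractions, I wouldn't put it down to one lucky preparation. I'd use the extractions as the replicates, compare raw and roasted directly, and show the 50 µg/mL results alongside.

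I'd be comfortable saying that both extracts inhibit H1299 invasion through Matrigel in vitro at a concentration that leaves survival and growth intact, and that, per microgram of dried extract, the roasted grain has the stronger effect.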